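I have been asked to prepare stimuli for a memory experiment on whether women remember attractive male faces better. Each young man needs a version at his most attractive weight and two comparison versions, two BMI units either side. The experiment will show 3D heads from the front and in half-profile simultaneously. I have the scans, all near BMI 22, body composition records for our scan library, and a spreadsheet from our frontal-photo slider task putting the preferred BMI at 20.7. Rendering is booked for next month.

The obvious move is to render 18.7, 20.7 and 22.7 and label the middle one most attractive. But 20.7 belongs to photographs. Two-view 3D faces tend to be preferred about 1.4 units heavier, which puts my provisional peak at 22.1. My supposedly heavy comparison would then be nearer the peak than my attractive version, and the memory result could be read backwards.

I need to settle the centre before rendering.

1. I will look for settings collected with our two-view display. Those would be a better anchor even from different women, because changing similar raters matters far less than changing format. Failing that, I will pencil in 20.1, 22.1 and 24.1.

2. I will build fat and muscle transforms separately, ranking the library on each while controlling for age, height and the other component, then averaging about ten faces at each extreme. New shape = original + (desired BMI change / prototype BMI gap) × (high prototype − low prototype).

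3. I will pilot fifteen steps across ±4 units, with the same women adjusting photographs and 3D heads in randomized blocks. Averaging their 3D-minus-photo differences gives our own offset. The borrowed one rests on a few young white male faces, so it needs this check.

4. I will test each format against the starting BMI and keep the means apart. Pooling would pull my centre toward the photographs again.

5. If the 3D mean lands mid-slider, I will inspect individual trials and shift the range. A real preference should stay put, whereas indifferent responses will follow the midpoint.

6. I will render the measured 3D optimum and versions two units either side, recording which component I varied.

The methods section should call this the preferred weight in our display, since I do not know which format better matches meeting someone in person.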